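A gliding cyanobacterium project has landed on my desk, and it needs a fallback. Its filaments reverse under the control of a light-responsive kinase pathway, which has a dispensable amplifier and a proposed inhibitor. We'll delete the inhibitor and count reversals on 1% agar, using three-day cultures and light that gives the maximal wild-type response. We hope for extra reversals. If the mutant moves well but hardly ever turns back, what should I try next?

My instinct would be to turn up the lamp. But the plan already pairs maximal input with the loss of a damper, and what we count is alternation, which isn't a direct gauge of kinase activity. Alternation requires leaving each state again and again, and an overwhelming signal might prevent that as effectively as an absent one.

With bright light as the input and the deletion removing the damper, more light could just deepen the problem. I might then abandon a real inhibitor because its mutant looked unresponsive.

Frz signaling in Myxococcus xanthus gives me reason to take this seriously. Cells without the inhibitory function of the FrzE receiver reverse unusually often at low stimulus, yet scarcely at all at high stimulus, probably because the signal is excessive. Deleting an amplifier brings their reversals back. I can't assume that our filaments work that way, but I can ask them the same question.

I'll turn the lamp down first, stepping from the dimmest light that supports gliding up through the wild-type plateau, with several intensities near half the plateau value. Wild type and a kinase null will go through the same series. A mutant curve that begins above wild type and ends beneath it would show inversion. Next I'll delete the amplifier, both alone and in the inhibitor mutant, and retest in bright light. An overdriven mutant should regain reversals, and an underdriven one should not.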